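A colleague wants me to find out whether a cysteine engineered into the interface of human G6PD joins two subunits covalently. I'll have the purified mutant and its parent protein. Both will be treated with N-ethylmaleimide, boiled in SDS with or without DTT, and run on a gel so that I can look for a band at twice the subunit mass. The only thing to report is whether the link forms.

Bands in this experiment come from unfolded chains. Boiling in SDS separates subunits held by noncovalent contacts, while a disulfide keeps two chains together until it is reduced. Blocking free thiols beforehand limits new disulfides forming as the protein unfolds.

I would be wary of a G6PD dimer band if I were running unboiled, partially native samples and taking it as evidence of healthy enzyme. There, human wild type is mostly monomer and some severe variants persist as slow dimer, though labs report differing results and I'd need my own controls. But these samples are fully denatured, and nobody is asking about function. The usual reading is the right one.

I'll load equal amounts of mutant and parent, each with and without DTT, and leave empty lanes between the reduced and nonreduced sets because reductant diffuses. The parent will show whether native cysteines produce any linked material. If a dimer-sized band is specific to the mutant and collapses to monomer with DTT, I'll report that the engineered cysteine links the subunits.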